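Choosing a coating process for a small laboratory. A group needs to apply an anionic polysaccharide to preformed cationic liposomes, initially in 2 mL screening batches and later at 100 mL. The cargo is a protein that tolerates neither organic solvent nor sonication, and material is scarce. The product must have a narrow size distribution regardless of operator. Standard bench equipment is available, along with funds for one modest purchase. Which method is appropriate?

Use electrostatic coating in a T-mixer, and spend the money on a dual-channel syringe pump that takes 60 mL syringes. The process is aqueous and gentle, the pump removes most operator variation, and you scale up by running longer at the same settings.

1. Start with uniform liposomes, ideally 100 to 150 nm with a PDI near 0.1, at 0.5 to 1 mg/mL lipid. Prepare filtered polysaccharide in the same low-salt buffer, such as 10 mM HEPES at pH 7.4 if the protein tolerates it, with sucrose to balance osmolarity.

2. Connect two matching Luer-lock syringes to a tee of about 0.5 mm bore using short tubing. Mix 1:1, compare total flows of 5, 10 and 20 mL/min, and fix the rate. Before buying, check that the pump reaches these rates with small syringes.

3. Screen about 0.1 to 2 mg of polymer per mg of lipid using empty liposomes to save protein. Choose a ratio just inside the negative zeta plateau, typically beyond −30 mV, with a PDI below 0.2. If clusters form, dilute the vesicles or use a shorter polymer.

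4. Confirm with loaded liposomes at 2 mL. Divert the first 0.1 to 0.2 mL while the flow settles, rest the product for 30 minutes, and check size, leakage and protein activity.

5. For 100 mL, run 50 mL from each syringe through the same tee at the same flow rate. Remove free polymer, if necessary, by gentle ultrafiltration with a cutoff well above its size, since pelleting encourages aggregation.

Rapid pipette injection into vortexed polymer wastes less and is good for rough ratio screening, but it transfers poorly to 100 mL. A herringbone microfluidic chip is better if you need low flow rates or smaller samples, although it costs more and clogs more easily. Dropwise addition is adequate only when a broader distribution is acceptable.

Before committing the protein to a large batch, have two people each run three empty batches to confirm that their sizes agree within about 10%.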